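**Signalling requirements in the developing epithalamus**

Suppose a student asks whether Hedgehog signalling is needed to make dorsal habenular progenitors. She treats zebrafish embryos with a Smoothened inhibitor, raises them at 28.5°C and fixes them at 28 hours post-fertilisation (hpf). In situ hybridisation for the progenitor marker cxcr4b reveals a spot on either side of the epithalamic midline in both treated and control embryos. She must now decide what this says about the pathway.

These spots cannot settle her question, because they consist mostly of pineal projection neurons, which also express cxcr4b and may remain despite complete habenular loss. Even normal habenulae contain at most a few positive cells this early, on the left. She should stain again at about 36 hpf, outline the pineal in counterstained confocal sections, and score the habenula on each side of it. Since the timing is approximate, absence counts only if essentially every stage-matched control is positive. She should then confirm with habenular brn3a at 48 hpf, disregarding the adjacent tectum.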